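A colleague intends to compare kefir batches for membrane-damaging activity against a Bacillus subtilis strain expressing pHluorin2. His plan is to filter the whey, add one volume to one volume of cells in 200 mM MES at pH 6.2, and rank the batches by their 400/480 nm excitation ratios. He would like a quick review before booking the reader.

The whey's acidity needs attention first. Sour, lactate-rich supernatant can erase both pHluorin2 peaks despite this buffer, while still yielding a ratio. That is known for Listeria innocua exposed to one nisin-producing Lactococcus lactis strain's supernatant, and he should not presume that kefir and Bacillus are exempt.

I recommend titrating each whey to pH 6.2 with 1 M NaOH before mixing. He should add 440 nm excitation, with emission at 520 nm, and rank only samples reading lower there than their 400 and 480 nm average. The others should be kept and remeasured at pH 6.2.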